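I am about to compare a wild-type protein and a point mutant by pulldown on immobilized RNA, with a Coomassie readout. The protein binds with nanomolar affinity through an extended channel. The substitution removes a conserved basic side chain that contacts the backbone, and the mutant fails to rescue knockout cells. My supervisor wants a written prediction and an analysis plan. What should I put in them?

If the contact is peripheral, predict a band close to wild type or modestly weaker. Reasoning from the failed rescue can put your estimate several times too low, because recovery depends on the surviving contacts and the assay conditions.

1. Map the entire interface. One contact at the edge of a long channel is often dispensable for capture. Lower your prediction if the residue is buried or recognizes a base, if several contacts are lost, or if the protein misfolds. Small interfaces and binding that is already marginal in your buffer are also more vulnerable.

2. Compare your concentrations with the Kd. For total protein P and total RNA sites R, set S = P + R + Kd. The fraction of protein bound is then [S − sqrt(S² − 4PR)] / (2P). At 1 µM protein and 2 µM sites, a Kd of 10 nM gives 99%, 100 nM gives 92% and 1 µM gives 59%. Make this central to your prediction, because it shows that a tenfold defect can be almost invisible.

3. Allow for washing. With no rebinding, multiply by exp(−koff × t), where koff is the dissociation rate and t is total wash time. A rate of 0.003 per second leaves 84% after a minute. Twice that rate leaves 70%, and ten times leaves 17%. Moderate salt alone is no reason to assume the last case.

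4. Plan to normalize the bands to input, and describe similar recovery as retained binding. It does not demonstrate equal affinity.

5. List other explanations for the failed rescue, including loss of a protein interaction. If you introduced cysteine, make the serine version to check for disulfide artifacts.

The evidence behind this expectation is thin, and other labs report mixed outcomes. Check it for your protein by titrating each version against trace RNA in a gel shift.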